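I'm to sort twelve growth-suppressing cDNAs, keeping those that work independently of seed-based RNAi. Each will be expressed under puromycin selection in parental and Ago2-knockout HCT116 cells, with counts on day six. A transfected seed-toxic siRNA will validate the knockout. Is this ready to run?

I'd be removing one component and counting only the end result. If something else can deliver that result, the whole process will seem irrelevant. I remember the Alix fragment that grips its partner Gag at two sites: break one contact, and the proteins still come down together.

My second grip could be the other Argonautes, since seed repression needs no slicing. I might keep RNAi-driven hits by mistake.

And my control could miss it. Ago2 loss can stop a transfected siRNA while expressed shRNAs keep working, probably through those relatives. Labs' results are mixed, so I must check our cells. I'll add two known seed-acting shRNAs and a scrambled control in both genotypes, matching the cDNAs' vector, selection and timing. Only if the knockout rescues both shRNAs will I count a cDNA's persistence against RNAi.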